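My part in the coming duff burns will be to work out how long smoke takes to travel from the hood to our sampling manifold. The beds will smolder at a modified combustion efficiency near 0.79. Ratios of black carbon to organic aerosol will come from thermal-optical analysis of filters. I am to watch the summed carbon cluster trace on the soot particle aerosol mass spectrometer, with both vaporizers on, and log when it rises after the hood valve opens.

Most of the apparent black carbon signal in fresh smoldering duff smoke, around 90%, sits in C₅⁺ and larger clusters. That matters when someone turns the total into a ratio of black carbon to organic aerosol, because the answer runs above the thermal-optical one. For that purpose I would count only C₁⁺–C₄⁺ and verify the result with parallel filters.

Here, though, the ratios come directly from the filters, and all I take from the spectrometer is a time. The large clusters may well be made by the laser charring organics, but those organics arrive with the smoke. The trace still rises when the smoke reaches the inlet, and its height never enters a composition calculation. Trimming the sum would only throw away signal that helps me see the onset.

I'll leave the trace set to all clusters, synchronize the instrument clock with the valve log, record a clean-air baseline, and mark the first sustained rise as the arrival time.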